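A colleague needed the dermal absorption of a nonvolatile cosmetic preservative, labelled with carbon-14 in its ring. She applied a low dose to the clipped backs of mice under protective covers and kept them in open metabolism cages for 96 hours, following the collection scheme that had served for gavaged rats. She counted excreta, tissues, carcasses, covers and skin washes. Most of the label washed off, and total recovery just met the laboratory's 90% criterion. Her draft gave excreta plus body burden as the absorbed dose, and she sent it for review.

The draft's figure should be reported as a lower bound that may substantially underestimate absorption, because exhaled label was never collected.

The rat scheme does not justify that omission. Mice can metabolize a nonvolatile, ring-labelled compound to CO₂ even when rats barely do. Passing the recovery criterion is little comfort either: most of her recovery is unabsorbed material, and the missing tenth is large beside the amount absorbed.

She should neither assign the whole gap to CO₂ nor cap it with rat or oral mouse values. Exhalation after a low skin dose can exceed the oral figure and reach something like a quarter of absorbed label. Support for that size is limited to one compound, and the cause is unknown, so it is no correction factor.

A firm estimate requires a repeat:

1. Put the mice singly in sealed glass flow-through chambers with urine and feces separated, keeping the low dose and the covers.
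2. Lead the exhaust through two isopropanol traps followed by two 1 N sodium hydroxide traps, all on ice.
3. Renew the traps at 4, 8, 12 and 24 hours and daily to 96 hours. Count them individually, shortening the interval if a backup trap shows breakthrough.
4. Sum urine, cage rinse, feces, gut contents, tissues, remaining carcass, CO₂ and exhaled volatiles. Show washed application-site skin apart, as potentially absorbable.
5. Look for 90–110% overall recovery, with a gap that is small relative to absorption.
6. Check the source of trapped counts with an animal-free dosed chamber, barium carbonate precipitation, and a comparison against the stock's radiochemical impurity level.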